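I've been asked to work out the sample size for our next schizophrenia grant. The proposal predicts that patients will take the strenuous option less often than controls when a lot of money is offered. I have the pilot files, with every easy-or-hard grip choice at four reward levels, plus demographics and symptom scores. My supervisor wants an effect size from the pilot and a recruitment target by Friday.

The target depends on the high-reward gap, so I need to know who contributes to it. Anyone who picked hard throughout raises their group's curve. If that habit is around three times commoner in patients, as it can be, patients may look keener for small sums while the deficit I want to detect disappears. Simulating from a mixed model with normal random effects could carry that distortion into the grant.

I'll draw each person's reward curve, count the all-hard and all-easy cases separately by group, and run Fisher's exact test. Then I'll fit one model twice, with and without the all-hard cases, and tabulate contrasts and intervals at every reward and for highest minus lowest.

I mustn't just take the larger effect. Removing people for their choices itself pulls down the group that loses more. The proposal will show both estimates and the counts, and name its primary analysis.

If the comparison of flexible responders needs n patients, I must recruit n/(1 − p), where p is the share excluded. Allowing for a quarter means recruiting a third extra. The imbalance doesn't appear in every lab, so I'll check that allowance against our pilot.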